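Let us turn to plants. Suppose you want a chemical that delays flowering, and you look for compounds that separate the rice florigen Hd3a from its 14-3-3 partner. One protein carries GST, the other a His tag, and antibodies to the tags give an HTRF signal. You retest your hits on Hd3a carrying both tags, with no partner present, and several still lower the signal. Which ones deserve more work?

Such a drop can arise in two ways. A compound may disturb the detection reagents, or it may act on Hd3a, which is still in the well. Binding might, for instance, alter how the GST fusions associate, although that mechanism is unproven. Discarding these hits could therefore cost you real ligands. Keep them while you titrate them against His-GST alone, matching protein concentration, antibodies and buffer. Reject those that inhibit it at similar doses. Where it stays flat, you have a candidate, and you test its binding to GST-free Hd3a by thermophoresis.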